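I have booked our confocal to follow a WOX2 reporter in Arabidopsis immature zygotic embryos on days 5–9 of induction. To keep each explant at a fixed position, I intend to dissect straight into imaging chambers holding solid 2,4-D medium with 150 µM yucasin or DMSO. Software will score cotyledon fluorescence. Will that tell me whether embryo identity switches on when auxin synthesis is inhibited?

Load the chambers a day later. Yucasin applied at dissection can kill every explant, and your software would score dead cotyledons as having failed to activate WOX2. Bright controls would not expose the mistake.

Keep all the embryos on 2,4-D medium without inhibitor for one day, then mount them in the yucasin or DMSO chambers. Treatment will still precede the expected signal by about five days. Take daily brightfield images to follow growth, check for bleaching, and interpret missing fluorescence only in explants you know are alive.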